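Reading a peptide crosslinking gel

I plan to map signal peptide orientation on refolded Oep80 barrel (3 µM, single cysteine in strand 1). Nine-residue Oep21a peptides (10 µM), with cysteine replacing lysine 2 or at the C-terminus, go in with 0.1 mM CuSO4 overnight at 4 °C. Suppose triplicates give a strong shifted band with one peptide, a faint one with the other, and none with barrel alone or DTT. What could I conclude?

You could conclude that the peptide binds at strand 1 in a preferred orientation, with the strongly crosslinking end nearer the barrel's cysteine. Whether that means parallel or antiparallel pairing follows from where that cysteine sits along the strand.

A disulfide requires the two sulfurs to meet, and your two peptide positions would be roughly 25 Å apart in an extended strand. The barrel-only and DTT lanes show that the shift requires peptide and is a reducible link.

Overnight oxidation can trap chance encounters, but both peptides have the same concentration and time for those. Such background would tend to make the lanes more alike, so it could explain the faint band but hardly a large, reproducible difference. Replacing lysine 2 removes a charge, but edge-strand pairing depends mainly on backbone hydrogen bonds and the hydrophobic pattern, so that change is unlikely to reverse the preference.

Report the shifted fraction of barrel for each peptide as relative crosslinking efficiency, since irreversible trapping does not measure the equilibrium proportions of the two orientations.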